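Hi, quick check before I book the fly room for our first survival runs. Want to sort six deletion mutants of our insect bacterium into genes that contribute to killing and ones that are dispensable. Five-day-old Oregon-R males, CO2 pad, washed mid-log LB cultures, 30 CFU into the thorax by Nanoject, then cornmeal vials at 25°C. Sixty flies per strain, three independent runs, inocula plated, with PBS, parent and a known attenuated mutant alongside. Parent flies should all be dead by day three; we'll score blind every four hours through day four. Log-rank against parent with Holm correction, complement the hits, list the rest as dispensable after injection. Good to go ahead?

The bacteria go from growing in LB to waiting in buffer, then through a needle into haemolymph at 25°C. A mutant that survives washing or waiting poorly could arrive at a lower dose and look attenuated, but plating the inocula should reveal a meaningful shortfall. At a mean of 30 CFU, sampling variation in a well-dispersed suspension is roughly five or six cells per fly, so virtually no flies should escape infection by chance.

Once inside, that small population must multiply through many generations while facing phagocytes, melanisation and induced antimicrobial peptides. But do those defences ever win at this dose? You expect every parent-infected fly to die, so 30 CFU lies an unknown distance above what a fly can contain. A mildly impaired mutant might still escape early control and then kill on much the same schedule, leaving little for four-hourly scoring to find. Its defect would show best where the outcome is in the balance. The known attenuated mutant only proves that a defect of its own size is detectable, and complementation checks only the hits, so real contributors risk being listed as dispensable.

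Book the room, but first titrate the parent down in roughly threefold steps until about 5–10% of flies survive. Try 10 CFU first, where almost every fly still receives bacteria; at 3 CFU, about one in twenty gets none. Then compare all six mutants with the parent at both the titrated dose and 30 CFU before calling any gene dispensable.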